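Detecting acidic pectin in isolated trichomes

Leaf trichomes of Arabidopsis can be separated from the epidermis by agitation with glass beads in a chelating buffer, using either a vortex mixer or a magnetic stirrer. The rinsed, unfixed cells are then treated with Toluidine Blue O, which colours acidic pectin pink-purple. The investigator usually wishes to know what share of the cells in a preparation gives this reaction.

Match the incubation to the means of release. Five minutes is adequate after vortexing, but gently stirred cells should spend about 60 minutes in 0.01% dye, in a closed tube in the dark at room temperature. Read earlier, most appear blank despite containing pectin, probably because intact cells are less permeable. Calculate the positive share from all trichomes examined, as excluding blank ones favours damaged cells. An hour is a practical guide rather than a proven minimum, so verify that further incubation adds no more positives before treating paleness as a lack of pectin.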